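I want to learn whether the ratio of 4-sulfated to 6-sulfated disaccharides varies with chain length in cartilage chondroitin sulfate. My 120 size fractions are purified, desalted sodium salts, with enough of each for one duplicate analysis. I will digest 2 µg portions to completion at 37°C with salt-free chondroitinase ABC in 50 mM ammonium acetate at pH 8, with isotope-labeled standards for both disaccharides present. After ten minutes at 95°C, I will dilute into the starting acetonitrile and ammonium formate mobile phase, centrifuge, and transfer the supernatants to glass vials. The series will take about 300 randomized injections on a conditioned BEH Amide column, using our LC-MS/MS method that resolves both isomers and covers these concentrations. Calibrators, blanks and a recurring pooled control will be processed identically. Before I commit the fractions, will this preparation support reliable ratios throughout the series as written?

A ratio is spoiled by anything that treats the two isomers differently without being corrected. Chondroitinase ABC can release them at different rates, but digestion to completion removes that concern. Chain ends and the linkage region do not all yield the usual unsaturated disaccharides, so my ratio describes the releasable repeating units, as is normal for this analysis. Ten minutes at 95°C and mildly alkaline pH might degrade a little product, but each isomer's labeled standard is already present and will suffer the same fractional loss.

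The move into acetonitrile deserves the closest look, because sulfated sugars are very polar and I will discard whatever pellets. In a salty digest, they could be carried down with precipitate or drawn into a separate aqueous layer. Here the fractions are desalted, the enzyme is salt-free, and the modest amount of ammonium acetate is compatible with the mobile phase. Two micrograms supplies only about four nanomoles of disaccharide, with correspondingly little sodium. I see no good basis for substantial precipitation, and small losses onto denatured enzyme or the glass vials would again be shared with the matching standards.

Will the last injection be comparable with the first? The buffers are volatile and centrifugation removes precipitated protein, so little should accumulate on the column or in the source over 300 injections. Evaporation from waiting vials changes concentrations but leaves each analyte's proportion to its standard intact. The two isomers may experience different ion suppression, which is why having a standard for each matters. The column is conditioned, and the method already resolves them at these concentrations. Randomization keeps any remaining drift from masquerading as a trend with chain length, while the blanks and recurring pool will reveal carryover or deteriorating performance.

Having only enough material for one duplicate analysis makes a mistake expensive, but changing the preparation has its own risks. An extra cleanup would add a place to lose these small sugars without solving any problem I can identify. I am confident that the preparation will support reliable ratios, and I will run the fractions as written.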